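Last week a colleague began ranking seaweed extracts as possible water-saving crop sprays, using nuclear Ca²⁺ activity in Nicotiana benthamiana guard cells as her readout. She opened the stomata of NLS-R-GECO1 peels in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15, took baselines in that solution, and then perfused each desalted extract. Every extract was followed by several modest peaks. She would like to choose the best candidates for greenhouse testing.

Take the CaCl₂ out of the recording solution before ranking anything. Although 20 µM sounds negligible beside 50 mM KCl, it can sustain nuclear Ca²⁺ transients in Arabidopsis guard cells. The same behavior here would give inactive extracts a score, while transients during the baseline would inflate F₀ and understate the active ones. Her present traces cannot distinguish these possibilities.

The repeat should begin with a pilot, since this effect has been described by just one laboratory and its reach across species is uncertain. She should follow peels in each solution for the whole assay, switching only to vehicle. If activity persists without added calcium, she should investigate carryover and focus drift. She should also make sure that a reference stimulus, such as 20 µM abscisic acid, still works.

For the screen, peels get their usual three hours of light in the complete recipe. Each is then mounted and perfused with just 10 mM MES, 50 mM KCl and 1% sucrose, pH 6.15, without a chelator. Waiting peels should stay in the complete recipe, as extended deprivation might blunt their responses. She should collect 30 baseline images ten seconds apart, deliver the extract in the recording solution, and continue for 45 minutes. A closing five-minute pulse of 100 mM CaCl₂ will show whether unresponsive nuclei had a functional sensor. Any extract that retains calcium, or needs it to act, must be judged against that amount of calcium alone.

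To score the extracts, she should take the mean of the baseline images as F₀ and calculate y = (F − F₀)/F₀. A peak is a climb and drop of 0.5 or more, assuming her noise is well below that. Uneven peaks make counts an incomplete measure, so she should also total (y₁ + y₂)(t₂ − t₁)/2 over adjacent time points. Extracts that reproducibly exceed their controls can go forward to the greenhouse.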